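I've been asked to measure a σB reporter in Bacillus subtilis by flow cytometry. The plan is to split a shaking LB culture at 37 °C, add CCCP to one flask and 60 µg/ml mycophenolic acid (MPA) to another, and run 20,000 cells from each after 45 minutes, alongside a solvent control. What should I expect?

Both treatments get one look, at the same moment. That seems fair, but it assumes that they act at similar speeds. If one lags, I'll record its delay as weakness.

I remember this from rat brain slices. The ability to weaken synapses emerges over hours after cutting, and more slowly in old tissue, so even time-matched groups show an age gap that later largely closes.

MPA is my likely laggard. I expect its flask to resemble the solvent control, tempting me to write that it doesn't activate σB.

In a mother machine, 40 µM CCCP gives a transient signal that is half-maximal in about 20 minutes. MPA at my dose takes about 190 minutes and stays up, probably because it works indirectly. Bulk cultures are slow with MPA too, but I can't assume the same numbers. I'll sample CCCP every 10 minutes to locate its peak, and follow MPA for 10 hours, diluting into matching medium so that starvation doesn't induce σB. If the MPA curve levels off, as I suspect it will after some hours, I'll score it there.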